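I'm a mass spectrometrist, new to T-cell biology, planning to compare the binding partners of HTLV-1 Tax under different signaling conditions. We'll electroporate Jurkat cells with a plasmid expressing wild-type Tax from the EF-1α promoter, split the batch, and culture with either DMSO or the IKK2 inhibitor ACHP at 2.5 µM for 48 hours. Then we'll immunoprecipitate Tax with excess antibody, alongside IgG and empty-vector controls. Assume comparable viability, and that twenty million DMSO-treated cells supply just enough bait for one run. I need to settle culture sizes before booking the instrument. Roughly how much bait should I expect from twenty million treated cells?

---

Splitting one electroporation equalizes delivery, viability is comparable, and excess antibody should make recovery track the amount of Tax present. Slower proliferation would change the culture volume needed, but is accounted for by harvesting equal cell numbers. EF-1α is not a classic NF-κB responsive promoter, so the initial expectation is about one run's worth of bait.

That estimate, however, also requires unchanged translation and degradation. Tax binds NEMO and drives the IKK complex, so ACHP blocks a major program that the bait itself switches on. Tax is also regulated by ubiquitination, localization and binding partners, while NF-κB controls many host proteins, including ubiquitin regulators. The DMSO yield thus reflects cells already remodeled by Tax, and any support that this state gives to Tax accumulation would be lost under inhibition. Findings on whether NF-κB provides such support vary between laboratories. A constitutive promoter offers no protection against such feedback.

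Duration determines how much this could matter. An hour of treatment would mostly act on an existing pool, but here the drug is present for essentially the whole period in which Tax accumulates. If the protein turns over within a day or so, 48 hours allows it to approach a new level. Halving synthesis or doubling degradation would then roughly halve the bait, and both together would leave about a quarter. Since the control only just suffices, even a modest loss would compromise the run and make partners appear to dissociate.

The sensible expectation is less bait, with roughly a quarter to a half of the DMSO yield as a planning figure. The direction is a moderately confident inference, and the magnitude is uncertain. Provisionally budget eighty million treated cells, fix that number with a small Tax immunoblot of equal cell numbers at 48 hours before booking, and normalize partner intensities to recovered Tax.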